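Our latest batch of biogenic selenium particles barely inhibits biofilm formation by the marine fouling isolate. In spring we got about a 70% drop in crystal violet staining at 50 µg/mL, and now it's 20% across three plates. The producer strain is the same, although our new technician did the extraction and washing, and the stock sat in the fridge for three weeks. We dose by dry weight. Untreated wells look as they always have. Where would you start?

I'd start with the extraction and washing. Have the technician walk you through what they did, and today compare the stock's DLS size, PDI and color with your spring records. The likely causes, in order, are these.

1. Different washing or harder spins may have damaged the coating and clumped the particles. Look for larger sizes or less protein per milligram, and ask about detergents. Even mild Triton X-100 can cause clumping with little protein loss, while boiling SDS strips protein with mixed effects on size. This varies between preps, so check both measurements. The fix is a fresh prep with the spring settings.

2. Leftover debris or salt may be inflating the dry weight, so you are dosing less selenium. Measure selenium per milligram, ideally by ICP. If it is low, improve the cleanup and dose by selenium content.

3. The stock may have aged. Sediment that won't redisperse suggests aggregation, while gray or black material suggests crystallization. Five minutes in a cool sonic bath may rescue loose clumps, but replace darkened stock.

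The deciding experiment is to split one culture between the technician and an experienced colleague, then test both fresh preps beside the stored stock at 25, 50 and 100 µg/mL. If both work, suspect storage or a one-off bad extraction. If only your colleague's works, it's technique.

If neither works, restart both strains from frozen stocks with fresh selenite. Test the final wash liquid too, since residual solvent or detergent could have contributed to the spring activity.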